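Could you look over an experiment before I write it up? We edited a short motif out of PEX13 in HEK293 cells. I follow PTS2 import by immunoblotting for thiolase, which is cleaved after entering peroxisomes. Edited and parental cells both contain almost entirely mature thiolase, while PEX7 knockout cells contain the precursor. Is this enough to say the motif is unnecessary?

Not yet, because excess PEX7 could keep thiolase moving despite poor recycling. Titrate a PEX7 knockdown to a low level at which parental cells still process thiolase, and confirm equal depletion in the edited line by blotting. The evidence comes from one yeast motif, so find that level yourself. Allow old mature thiolase to turn over, then compare processing, with PTS1 localization as a control. A selective deficit means the motif matters when PEX7 is limiting. Also fractionate undepleted cells, since extra PEX7 in the mutant's organelle pellet would suggest trapping.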